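Marker staining in reprogrammed rat fat cultures is meant to count cells converted toward a myelin-forming identity. Several customary markers also stain the starting cells, exaggerating success. Scoring therefore needs a more discriminating marker together with a branched shape.

A Rorc reporter is meant to help count mouse innate lymphoid cells. Far commoner T cells also carry it, and some escape routine exclusion, so a further marker, CD5, is needed to remove them. Both methods overcount because the identifying feature extends beyond the intended cells.

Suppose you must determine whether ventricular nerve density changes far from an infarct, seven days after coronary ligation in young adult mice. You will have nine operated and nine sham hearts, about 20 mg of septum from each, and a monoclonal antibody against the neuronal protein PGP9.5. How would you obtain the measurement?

Relying on this antibody alone would again assign everything labeled to one population.

| Role | Culture | Cytometry | Heart |
|---|---|---|---|
| Target | Converted cells | Innate lymphoid cells | Nerves |
| Label | Myelin markers | Reporter | PGP9.5 |
| Other source | Starting cells | T cells | Myocytes |

Myocyte expression rises even far from an infarct, so a stronger overall signal could be misread as nerve growth.

Remember that cardiac PGP9.5 (UCHL1) is mainly a muscle product, with a provisional myocyte share of 70–85% in healthy mice. Homogenate blots cannot measure innervation in either group. Use matched sections, borrowing both remedies above: require fiber shape, and exclude myocytes with a second stain, troponin T. Set thresholds against muscle in each group and corroborate with tyrosine hydroxylase. Calculate fiber area over myocardial area for each heart, divide by the sham mean, and report myocyte size as well.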